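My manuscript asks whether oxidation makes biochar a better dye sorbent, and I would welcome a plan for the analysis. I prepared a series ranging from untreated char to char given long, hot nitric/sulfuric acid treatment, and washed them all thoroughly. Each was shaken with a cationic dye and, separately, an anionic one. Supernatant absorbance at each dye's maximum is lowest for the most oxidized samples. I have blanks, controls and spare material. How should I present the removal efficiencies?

The usual approach converts blank-corrected absorbance into concentration, but it fails if the remaining dye has changed its spectrum. Harshly oxidized biochar can release brown fragments even after thorough washing. They appear to bind dyes of either charge and can shift the band about 35 nm to longer wavelengths. For a band 80–100 nm wide, that would in theory cost about a third of the reading with nothing adsorbed. A biochar blank contains no dye and cannot capture this.

Leave out the efficiencies until each char, dye and pH has been checked, since the safe treatment limits are poorly established.

1. Prepare leachate in dye-free buffer at your assay's dose and contact time, then centrifuge. Brown color is a warning.
2. Scan the leachate, test supernatant and dye control. After subtraction, peak position and shape must agree within replicate scatter.
3. Confirm that known dye additions to leachate, once blank-corrected, read like buffer standards.

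For passing samples, report 100 × (C0 − Cf)/C0, using the control and residual concentrations. For shifted samples, describe the leaching and shift, and omit them from the ranking. Quantifying those requires a separately validated method, such as extracting dye from the solid.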